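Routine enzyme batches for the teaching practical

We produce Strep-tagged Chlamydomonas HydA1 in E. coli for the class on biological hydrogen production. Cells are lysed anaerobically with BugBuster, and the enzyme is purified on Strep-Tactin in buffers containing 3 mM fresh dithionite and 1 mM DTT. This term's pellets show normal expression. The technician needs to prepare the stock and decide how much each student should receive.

A specific activity reflects both the enzyme that cells made and how much survived extraction. Detergent lysis can leave a multisubunit hydrogenase nearly inactive, which makes sonication with DTT and FMN the default for flavin-containing complexes.

1. Use BugBuster as usual, because HydA1 is a single-subunit enzyme known to remain highly active after it.
2. Keep handling anaerobic and the dithionite fresh, because HydA1 is oxygen-sensitive and reportedly decays faster without that reductant.
3. Assay the eluate and dispense by activity, because protein concentration also counts inactive enzyme.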